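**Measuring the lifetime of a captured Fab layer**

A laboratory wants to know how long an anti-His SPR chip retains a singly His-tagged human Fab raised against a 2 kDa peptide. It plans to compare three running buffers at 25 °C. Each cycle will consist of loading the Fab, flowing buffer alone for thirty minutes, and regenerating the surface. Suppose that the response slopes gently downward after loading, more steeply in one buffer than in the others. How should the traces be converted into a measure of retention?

Read the decline as ordinary release of Fab from the capture antibody, and analyze the whole thirty minutes.

A different kind of decline occurs on these chips when antigen is injected. For some Fab-antigen pairs, especially those involving small peptides, the signal turns downward during association at high concentrations, even after double referencing. Such curves need trimming and separate fits of the two phases. Whether that effect comes from antigen releasing Fab or from antigen binding the reference surface, it requires antigen. These cycles contain none, so the usual analysis applies.

1. Equilibrate the chip in the first buffer until the baseline is steady. Leave one anti-His flow cell without Fab to serve as the reference.
2. Load Fab on the active cell, follow the response for thirty minutes, and regenerate. Run this cycle in duplicate, along with a blank cycle in which buffer replaces the Fab.
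3. Repeat in the other two buffers, keeping the flow rate and loading level the same so that the results are comparable.
4. Subtract the reference cell and the matching blank cycle, which removes instrument drift. Set zero at the response just before loading.
5. Record R0, the response at the start of the buffer flow, and R30, the response thirty minutes later. Because SPR response is proportional to surface mass, the percentage retained is 100 × R30/R0.
6. Divide each complete trace by its R0 and overlay the results to show retention over time. For an exponential decay, fit R = R0 × exp(−k × t) and express the apparent half-life as ln(2)/k.

Average the duplicates, report the percentage retained in each buffer, and rank the buffer with the steepest decline as the poorest at keeping this Fab on the chip.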